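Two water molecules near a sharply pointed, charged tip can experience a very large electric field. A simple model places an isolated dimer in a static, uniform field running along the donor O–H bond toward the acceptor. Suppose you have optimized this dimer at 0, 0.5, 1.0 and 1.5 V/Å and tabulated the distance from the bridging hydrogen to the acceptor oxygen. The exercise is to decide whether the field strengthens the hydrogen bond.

A quick reading of those distances would miss the strengthening, because the contact length can plateau while polarization binds the molecules more tightly. Measure strength by the energy needed to separate them within the field:

D(F) = E_donor(F) + E_acceptor(F) − E_dimer(F).

Optimize each monomer at the same field as the dimer, with its dipole aligned. Zero-field monomers would credit their own field stabilization to the bond. Use CCSD(T) energies extrapolated to the basis set limit, follow one conformer, and disable automatic reorientation. Larger D means stronger binding, with monomer deformation and reorientation costs included.

For support, calculate the donor O–H stretching shift, Δν = ν(F) − ν(0), using the isolated molecule's shift as a control. A growing red shift follows binding qualitatively above roughly 0.5 V/Å. Near that field, however, the stretch can move to the red while binding stalls or slightly weakens. This threshold rests on sparse evidence, so plot Δν against D to locate your own onset, and believe the energy wherever they disagree.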